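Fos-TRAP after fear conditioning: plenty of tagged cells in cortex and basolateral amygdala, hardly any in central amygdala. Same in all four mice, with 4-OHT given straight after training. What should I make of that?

My best bet is that TRAP is underreporting the central amygdala. Tagging efficiency varies by region, and the original Fos-TRAP line in particular labels some subcortical areas poorly. Good cortical and basolateral labeling in all four mice says your 4-OHT worked, but you can't conclude that the central amygdala was silent.

It may also be that your protocol induces little Fos there. To tell these apart, perfuse a few mice 90 minutes after identical conditioning and stain for Fos, alongside home cage and context-only controls. Those controls also matter because cortex tags substantially without training.

Plenty of Fos with few tagged cells points to the tool. Try TRAP2 with Ai14 if you aren't already using it, keeping the immediate injection and using about 50 mg/kg 4-OHT. If your reporter is viral, first check that it reaches and expresses in the central amygdala. A reporter line can also hide a tagged cell type in every mouse. That's unlikely with Ai14, but if yours is unproven in these neurons, repeat with only the reporter changed before blaming the driver. If Fos is also sparse, the tagging is probably faithful, and calcium imaging or electrophysiology would be a better test of involvement. For access to those neurons regardless of Fos, use Sst-Cre or Prkcd-Cre.

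Meanwhile, recount your existing sections by subdivision, from roughly 0.8 to 1.9 mm behind bregma, since a small capsular or lateral cluster is easily missed.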